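A clean sequence trace from lizard blood is easily mistaken for proof of a single infection. Yet primers designed for the parasite Hepatozoon favour its relative Schellackia when both are present, so the intended target can vanish from the result. A test can recognise something perfectly well alone and still miss it in company.

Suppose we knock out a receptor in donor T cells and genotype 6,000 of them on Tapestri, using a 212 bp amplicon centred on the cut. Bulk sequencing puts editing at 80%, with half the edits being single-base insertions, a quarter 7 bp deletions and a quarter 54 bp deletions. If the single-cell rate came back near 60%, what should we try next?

Here too, different templates pass through one copying process. Whichever fares worst is underrepresented, and deeper sequencing samples the same skewed pool. The likely counterpart of Hepatozoon is the 54 bp deletion, whose loss would make a good guide look mediocre. The mechanism may differ: the suspected trouble is poor recovery of the shortened, 158 bp product.

Limited evidence indicates that short droplet amplicons can under-report deletions over about 40 bp even when both primer sites survive. Before changing the guide, compare indel-length histograms from both assays on the same population. A deficit confined to long deletions would implicate the assay. Then try a longer amplicon whose reads still cover the cut, although that remedy is unproven. Until an amplicon is validated, plan around the bulk small-indel frequency, here 0.80 × 0.75, or 60%.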